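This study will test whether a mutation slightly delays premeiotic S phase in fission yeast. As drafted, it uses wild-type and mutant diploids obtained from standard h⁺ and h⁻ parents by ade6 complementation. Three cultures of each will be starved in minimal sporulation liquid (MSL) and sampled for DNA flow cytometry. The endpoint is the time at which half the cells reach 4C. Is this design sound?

A bulk DNA histogram cannot distinguish cells held up before replication from cells that never entered meiosis, or replicated cells from fused pairs. On starvation in MSL, even wild-type ade6 diploids can contain cells that mate or fail to express both mating types, probably through mat1 instability. If their share differs between strains, the halfway time could shift with no change in S phase. How often this happens is not established, but replicate cultures would not remove such a bias. The design will therefore be amended.

Strains. Both genotypes will be built from P and M parents carrying the nonswitching H1Δ17 mutation, each linked to a different antibiotic marker. Parents will be mated on malt extract and streaked the next day onto yeast extract with both antibiotics. Three independent double-resistant clones per genotype will be used. Double selection is retained because it may contribute to the uniformity.

Starvation. Fresh cells will be inoculated at OD600 0.025 into 20 ml of MSL with nitrogen and without amino acids, and grown overnight to 0.3–0.5. After three washes in nitrogen-free MSL, they will be resuspended in 25 ml at 0.5.

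Controls. Starved mei3Δ and mei4Δ diploids will define 2C and 4C, respectively. Microscopy will confirm meiosis, and wild type should sporulate within 24 hours without mating.

Analysis. All nonclumped cells will be included. These strains do not guarantee synchrony, so we will sample closely, plot each clone's full curve, and estimate its halfway time from the rise in 4C cells after the initial divisions. Ordinary diploids gated for small cells expressing both map3 and mam1 reporters would suffice for arrest versus replication, but our endpoint is finer than that.

Decision. We will claim a delay only if the difference between the rebuilt genotypes clearly exceeds the variation among clones and recurs on separate days.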